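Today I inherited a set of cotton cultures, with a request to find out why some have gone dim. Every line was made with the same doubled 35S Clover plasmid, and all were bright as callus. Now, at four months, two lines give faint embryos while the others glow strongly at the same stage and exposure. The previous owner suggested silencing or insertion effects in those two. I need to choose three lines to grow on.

Could the choice of protein explain this? It would be my first suspicion if the faint embryos carried G3GFP and the bright ones Clover or sfGFP. Those variants look alike in cotton callus and separate during embryogenesis, even under one promoter. But I have a single plasmid here, and its Clover is plainly bright in the other embryos. There is no difference in variant to investigate, and the promoter evidently works at this stage.

So the ordinary reading stands: something is particular to those two lines. Silencing and insertion position are sensible candidates, as is mixed callus that produced untransformed embryos.

I will run transgene PCR and a western blot on both, with a bright line and untransformed tissue as controls. A missing transgene would indicate escapes. A transgene with little protein would fit reduced expression, although it would not establish the mechanism.

That need not delay the choice. I will advance three healthy, bright, independent lines and check that fluorescence follows the transgene in their progeny.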